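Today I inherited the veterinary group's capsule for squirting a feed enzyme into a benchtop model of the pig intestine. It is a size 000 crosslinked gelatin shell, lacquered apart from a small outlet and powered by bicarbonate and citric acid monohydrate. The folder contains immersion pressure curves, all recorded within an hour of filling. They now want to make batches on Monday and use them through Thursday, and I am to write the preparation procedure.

My first instinct is to dry the powder, but that could cost over half the burst pressure. Hardly any water gets through lacquer, so the acid's own water helps make the gas. Meanwhile, the wet outlet probably softens, and a slow capsule meets a weaker outlet. Granulating, coating the powder or switching to fumaric acid would also slow things too much.

So I will keep the monohydrate as supplied and dry the air. Each shell gets about 420 mg of bicarbonate and acid at 1.2 to 1 by mass. I will mix, fill and close the seam with UV-curing glue in a nitrogen-purged box at 15–19% relative humidity. I will close the foil pouches in there, heat-seal them and keep them at room temperature without desiccant, since both chilling and desiccant embrittle shells. Thursday's capsules should fire about as hard, only later.

If that delay is unacceptable, I will keep the humidity control and also vacuum-dry the acid at 55 °C for three nights. Then the outlet needs protecting. I will replace the lacquer beside the powder with a more water-permeable polyurethane, which will not raise pressure by itself. Next I will dip body and outlet three times in 7% enteric polymer in ethanol, choosing one that dissolves above pH 5.5. Pressure can then build for 30 minutes in simulated gastric fluid before transfer to intestinal fluid. An hour in acid risks rupturing the shell.

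The support for all this is modest, so I will record curves for at least five fresh and five stored capsules, noting assembly humidity, lag, slope and failure site. Clumps and wall holes would suggest early reaction, while a long lag with sound walls would suggest too little water. I will judge absolute pressure against what ejection requires, because a stable batch can still be too weak. I will not promise two weeks of storage, since capsules lacking the enteric coat can fade by then even with dried acid.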